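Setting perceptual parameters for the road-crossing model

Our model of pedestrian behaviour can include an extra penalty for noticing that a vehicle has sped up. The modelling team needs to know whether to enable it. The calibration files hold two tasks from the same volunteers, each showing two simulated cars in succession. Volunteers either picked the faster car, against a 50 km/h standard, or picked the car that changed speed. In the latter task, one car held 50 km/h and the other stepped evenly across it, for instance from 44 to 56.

1. Recode change trials as d = final speed − 50. Volunteers could answer by comparing final speeds, so 44 to 56 counts as 6 km/h. Entering 12 would make ordinary sensitivity look about 1.4 to 2 times worse, and dividing by 44 would add to the error. Every simulated crossing would inherit that false handicap.

2. Recode discrimination trials as Δ = test speed − 50. Keep both tasks in road speed, because retinal speed is a different scale.

3. Fit both curves and extract d/50 and Δ/50 at 75% correct. Thresholds are comparable only at matched accuracy.

4. Estimate the within-volunteer ratio d/Δ and its confidence interval. With independent Gaussian noise and no penalty, comparing final speeds predicts 1 and comparing within-car changes predicts 0.71.

5. Recommend the penalty only if the ratio is reliably above 1, since scoring cannot account for that excess. If the interval is wide, have the team run the model both ways, because equality has not been shown.

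6. Label full-step values separately in the handover so that nobody substitutes them. If the model needs sensitivity to the step itself, request data with widely varying base speeds between cars, since these files cannot isolate it.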